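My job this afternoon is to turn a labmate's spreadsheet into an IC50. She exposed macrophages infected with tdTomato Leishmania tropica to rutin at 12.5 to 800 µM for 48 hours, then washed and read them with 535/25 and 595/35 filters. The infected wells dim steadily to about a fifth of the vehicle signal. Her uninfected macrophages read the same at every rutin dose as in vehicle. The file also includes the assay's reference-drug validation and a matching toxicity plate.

A flavonoid at these concentrations in macrophages makes me pause. Aglycones such as morin or galangin can contribute red light from tens of micromolar upward, and neither washes nor blanks reliably get rid of it. Inhibition is then underestimated, and I would need Giemsa slides and amastigote counts for the IC50.

Rutin, though, is a glycoside, with its sugar on the hydroxyl suspected of causing that trouble. More decisively, her treated, uninfected cells stay at vehicle level across the whole range. That shows there is no added background with our cells and filters, so the ordinary fluorescence analysis stands.

I will take the macrophage background off each reading and work out 100 × (1 − treated signal/vehicle signal). All the doses can stay in. They run from little effect to well past half inhibition, so I can fit a sigmoid curve and quote its IC50 with a confidence interval. From the toxicity plate I will add CC50/IC50, so she can judge whether the effect is separable from harm to the macrophages.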